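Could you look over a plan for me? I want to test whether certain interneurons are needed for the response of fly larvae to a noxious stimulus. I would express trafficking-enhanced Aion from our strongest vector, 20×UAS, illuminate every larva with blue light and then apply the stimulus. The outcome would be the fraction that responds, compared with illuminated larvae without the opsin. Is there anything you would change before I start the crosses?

Change to 5×UAS, and test the larvae before you illuminate them. At 20×UAS, enhanced Aion reduces larval nociceptive responses even before activation, so your comparison could mistake an existing defect for acute silencing. This is known from a single readout in one pair of interneurons, where 5×UAS gives enough opsin for blue light to inhibit the behaviour. Compare your starting responses with those of identically raised larvae lacking only Aion, and try still lower expression if they fall short. Make the crosses with 5×UAS, and score each larva before and after blue light.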